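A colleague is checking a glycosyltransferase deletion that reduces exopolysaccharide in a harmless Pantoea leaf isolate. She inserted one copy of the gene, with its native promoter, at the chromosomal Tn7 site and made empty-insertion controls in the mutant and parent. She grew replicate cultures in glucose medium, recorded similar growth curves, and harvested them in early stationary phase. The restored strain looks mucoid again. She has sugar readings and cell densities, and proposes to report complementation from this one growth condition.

A hasty report based on mucoid appearance would claim full rescue without establishing how much production has returned. Her measurements can answer that, and her single growth condition is appropriate.

One condition can mislead when a glycosyltransferase is expressed from a multicopy, inducible plasmid such as pBAD18. Leakage may then be sufficient, while induction can depress polysaccharide to the mutant level. That arrangement calls for treating uninduced cultures as a primary test and inducing the construct in the wild type to look for harm.

Her gene, however, is present in one chromosomal copy under its own promoter. There is no inducer dose to vary and no multicopy plasmid to oversupply the enzyme. Glucose is also acceptable, since she is not relying on leakage from an arabinose promoter. She should proceed with the ordinary analysis.

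1. Subtract the medium blank, processed in the same way as the samples, and convert the readings to sugar concentrations using the standard curve.
2. Divide each concentration by that culture's cell density. The similar growth curves and shared harvest phase make these values comparable.
3. Confirm that the empty-insertion mutant produces clearly less than the empty-insertion parent.
4. Calculate percent rescue as 100 × (C − M)/(W − M), with C representing the restored strain, M the mutant control and W the parent control.
5. Report the mean and variation across independent cultures, showing the values for all three strains.
6. If the deletion has another known phenotype, check whether that also recovers.

A reproducible return to about the parental level would show that losing this gene caused the defect. Partial recovery should be reported as partial. She can write up the comparison as proposed, without an induction series or an overexpressing parent strain.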